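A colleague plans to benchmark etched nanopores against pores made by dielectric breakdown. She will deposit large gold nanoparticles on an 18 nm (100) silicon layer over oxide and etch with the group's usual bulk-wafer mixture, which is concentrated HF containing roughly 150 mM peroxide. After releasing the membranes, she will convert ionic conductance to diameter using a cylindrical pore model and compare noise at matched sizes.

The cylindrical model needs round pores, and she should expect slits. At that peroxide level, large gold particles run sideways through so thin a film, sometimes for micrometers, despite abundant HF. Her calculated diameters would then be misleading. About 20 mM peroxide in 19 M HF gives round pores, with occasional tracks. Simply diluting her mixture would miss the fix if the peroxide-to-HF ratio is what counts, so she should match both concentrations. Before benchmarking, she should switch to fresh water, 49% HF and 30% H2O2 at 160:320:1 by volume, under full HF precautions.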